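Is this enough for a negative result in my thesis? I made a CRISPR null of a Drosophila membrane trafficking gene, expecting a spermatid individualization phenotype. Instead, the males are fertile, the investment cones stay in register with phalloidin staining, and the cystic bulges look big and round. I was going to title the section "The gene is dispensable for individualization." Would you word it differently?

That title could dismiss a gene whose loss ruins about half the cysts. Such flies can still breed using the remaining cysts, and even aligned cones with big bulges can leave spermatids unseparated. Nobody knows how common this is. Check yours by transmission electron microscopy, comparing mature cysts from several nulls and controls. Tally individual membranes and cytoplasm removal separately, since enclosed spermatids can retain cytoplasm. Claim normality only if both tallies agree with controls within a preset margin. Otherwise, without sections, use "Males are fertile and cone movement appears normal."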